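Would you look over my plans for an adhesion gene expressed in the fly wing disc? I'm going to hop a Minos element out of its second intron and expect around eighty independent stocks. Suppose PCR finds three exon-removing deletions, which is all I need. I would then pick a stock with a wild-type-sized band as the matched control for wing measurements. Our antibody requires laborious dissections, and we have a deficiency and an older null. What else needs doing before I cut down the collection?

Check the protein in your chosen control, and hold a few spare stocks until it passes. A normal band covers only the amplified interval. Minos lines can lack detectable protein despite full excision and an unaltered coding sequence, and such a control could conceal the effect of your deletions.

Make sure the antibody signal is absent from discs lacking the gene. Next, stain homozygous control discs in parallel with wild type and the older null, inspect the adult wings, and sequence the excision site.

Should the signal be low on repetition, cross that stock to the deficiency and the older null, and score discs and wings. If it complements, investigate the genetic background or staining. If it doesn't, save it as a fourth allele, test cDNA rescue, and stain the remaining stocks. Then sequence its gene region, including introns, and check for rearrangements.

Otherwise, I wouldn't dissect all eighty. You would already have your alleles, and staining has no proven advantage as a first screen. Once one control has normal sequence, protein and wings, keep it with the three deletions and release the others.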